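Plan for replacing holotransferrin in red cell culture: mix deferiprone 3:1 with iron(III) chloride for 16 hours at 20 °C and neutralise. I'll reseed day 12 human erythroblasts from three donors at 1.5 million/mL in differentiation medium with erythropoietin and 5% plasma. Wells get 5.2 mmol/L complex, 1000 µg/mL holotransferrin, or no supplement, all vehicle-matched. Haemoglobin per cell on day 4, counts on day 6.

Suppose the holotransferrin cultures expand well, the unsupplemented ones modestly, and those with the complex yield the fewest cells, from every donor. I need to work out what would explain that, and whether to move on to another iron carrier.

Let's start with what the count responds to, which is division minus death. If the complex simply delivered no iron, we would expect something like the unsupplemented wells, where the plasma's transferrin supports modest growth. Falling below those wells in every donor suggests active harm.

Now we put the doses side by side. Holotransferrin is about 80 kDa, so 1000 µg/mL is roughly 12.5 µmol/L protein carrying 25 µmol/L iron. Our complex supplies 5,200 µmol/L iron, about 200 times as much, along with 15.6 mmol/L deferiprone. For demand, roughly 30 pg of haemoglobin per cell means about 3 µmol/L iron for our starting cells, or a few tens after expansion. We are far beyond that, and the plasma's transferrin can buffer only a few micromolar.

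At this dose, even 1% of the iron becoming labile gives about 50 µmol/L to drive oxidative damage. Likewise, a 1% excess of ligand gives about 150 µmol/L free deferiprone, enough to chelate intracellular iron and slow DNA synthesis. We can't tell which dominates from counts, but both follow from the dose. The extra salt from neutralisation is a much smaller concern, especially with matched vehicle.

We should also be careful with day 4 haemoglobin. The complex is strongly red-orange, so carry-over could inflate an absorbance reading and make poorly growing cells look well supplied. Washed cells and a cell-free blank taken through the same steps will help us check that.

The likeliest explanation is overdose, so we shouldn't change carrier yet. First check whether 5.2 mmol/L was a stock concentration or a slip for 52 µmol/L. Then titrate roughly 5, 15, 50, 150 and 500 µmol/L against the same controls, adding viability at 24 hours. We would expect any rescue at tens of micromolar, and move on only if no tolerated dose improves haemoglobin and yield over the unsupplemented wells.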